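Preparative treatments seldom confine themselves to their intended job, and lightly bound components are usually the first casualties.

In antibody staining of Toxoplasma cysts, detergent is there to provide access. Present throughout, it also extracts a protein from the border of older cysts, creating a false story of inward migration. A single short dose spares that protein, at the price of leaving young walls unstained.

In mitochondrial import assays, proteins are precipitated and dissolved in urea to ease their entry. Those with strong targeting signals can fare worse afterwards, probably because they have been parted from assisting proteins in the original extract. Both treatments deliver one benefit while putting an association at risk.

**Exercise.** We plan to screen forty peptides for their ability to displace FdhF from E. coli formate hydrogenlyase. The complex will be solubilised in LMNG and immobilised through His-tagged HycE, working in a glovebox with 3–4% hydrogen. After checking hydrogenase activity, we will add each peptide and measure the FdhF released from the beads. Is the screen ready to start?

**Solution.** The assay assumes that a weakly held subunit is still present after extraction and washing. FdhF matches the border protein and the assisting proteins, while the glovebox purification is the treatment chosen for another benefit. With FdhF already gone, even an effective peptide would release almost nothing and be rejected.

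Unlike the cyst problem, this one calls for a change of atmosphere, which the analogies could not predict. Purification under hydrogen maintains hydrogenase activity but loses essentially all FdhF, possibly through reduction of a metal site. In air, some FdhF stays, although the [NiFe] site is damaged and hydrogen uptake drops roughly twentyfold. Conduct lysis, capture and screening in air. Replace the activity check with a measurement of bound FdhF, confirmed by mass spectrometry, and include peptide-free beads to measure spontaneous release.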